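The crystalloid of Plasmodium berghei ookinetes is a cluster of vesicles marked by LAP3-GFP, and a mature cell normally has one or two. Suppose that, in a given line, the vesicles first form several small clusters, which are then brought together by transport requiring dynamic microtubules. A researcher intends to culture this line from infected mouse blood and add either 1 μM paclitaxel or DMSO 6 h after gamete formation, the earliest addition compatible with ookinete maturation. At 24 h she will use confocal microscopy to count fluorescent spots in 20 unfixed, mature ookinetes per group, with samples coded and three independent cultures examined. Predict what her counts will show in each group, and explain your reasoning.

The DMSO ookinetes should mostly contain one or two large, bright spots. The paclitaxel group should have a higher average count, with many cells containing several smaller spots, and this difference should recur in all three cultures.

Paclitaxel stabilises microtubules and suppresses their dynamics. In this line, the small clusters form first and need dynamic microtubules to come together. Adding the drug at 6 h, before the crystalloid has assembled, should therefore leave LAP3-GFP in separate clusters at 24 h. Inhibition may be incomplete, so some treated cells may still have one or two spots, and an exact mean cannot be predicted.

Could eighteen hours of drug exposure simply be killing the parasites and fragmenting their crystalloids? For that to explain the counts, the cells being scored would have to be dying. Yet she adds the drug at a time compatible with maturation and counts only mature ookinetes. These cells have completed the demanding transformation from round zygote to elongated ookinete while in paclitaxel, and she sees them unfixed, so swollen or degenerating cells would be recognisable. General poisoning would chiefly yield fewer mature ookinetes, rather than well-formed ones with several discrete clusters. It is therefore an unlikely explanation.

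Coding the samples guards against biased counting, and the independent cultures provide the replication. More numerous, smaller spots with paclitaxel can reasonably be read as clusters that formed but failed to be brought together.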